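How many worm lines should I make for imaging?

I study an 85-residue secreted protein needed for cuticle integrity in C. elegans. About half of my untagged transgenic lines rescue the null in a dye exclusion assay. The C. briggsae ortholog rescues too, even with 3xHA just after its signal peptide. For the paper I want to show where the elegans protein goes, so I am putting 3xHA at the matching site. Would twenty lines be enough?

Spend that effort on several constructs. If this fusion is inactive, twenty lines will do no better than five. Your two proteins perform the same job, but their termini, surface charge and processing may differ, so a tag that is harmless on one can completely disable the other. There is too little evidence to quote odds or a safe level of identity. Here is how to find out for your pair.

1. Look at any structure or mutagenesis data. Important residues near the insertion should lower your expectations.
2. Build your planned fusion, one with a single HA, and one tagged at another position. Keep the tagged briggsae strain going and freeze a stock.
3. Size the pilot with n = ln(0.05)/ln(1 − p), rounded up, where p is the fraction of untagged lines that rescue. With p = 0.5, five lines per construct give at least a 95% chance of seeing a rescuer, provided the fusion is as active as the untagged protein.
4. Count dye-positive animals for each line beside wild type, the null and the untagged complement. Counting lets you recognize partial rescue.
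5. Check secretion and protein size. If several lines secrete intact fusion without rescuing, change the design. A convincing cuticle signal is no reason to continue, since inactive protein can be delivered normally.
6. Scale up whatever rescues. If no elegans fusion does, image the working briggsae fusion in the elegans null, and call it a surrogate in the paper.
7. Verify the location using untagged elegans protein. Blot cuticle and other fractions with an antibody against the protein itself, including compartment markers and a cytosolic control for material from ruptured cells. An antibody that only recognizes denatured protein is fine for this.

If your tag sits on a prodomain that is later removed, inactivation is less of a worry, but your staining would no longer follow the mature protein.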